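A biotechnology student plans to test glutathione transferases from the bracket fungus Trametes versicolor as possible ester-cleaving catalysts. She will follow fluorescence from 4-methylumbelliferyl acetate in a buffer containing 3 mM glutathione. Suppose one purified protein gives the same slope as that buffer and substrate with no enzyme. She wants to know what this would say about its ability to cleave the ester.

Fungal-specific class A transferases from Phanerochaete chrysosporium and Coprinus cinereus slowly cleave this ester without glutathione, and adding it accelerates some but leaves others undetectable.

**1. Would her result establish inactivity?**

No, it would show only that nothing was detectable with glutathione.

**2. Must Trametes enzymes behave likewise?**

They need not, so this is a risk to check.

**3. What should she do?**

She should follow hour-long reactions at zero and 5 mM glutathione, each with its own enzyme-free blank because glutathione also cleaves the ester. She should reject the protein only if it exceeds neither blank.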